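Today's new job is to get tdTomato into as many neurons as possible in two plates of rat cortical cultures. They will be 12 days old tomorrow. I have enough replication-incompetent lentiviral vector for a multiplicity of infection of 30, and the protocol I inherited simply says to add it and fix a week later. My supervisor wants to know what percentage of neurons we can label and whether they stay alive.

Following that protocol could leave around a third of my neurons dark, apparently in part because their hyaluronan coating blocks the vector. Digesting it should recover roughly half of those without noticeably increasing death. Tomorrow I'll make fresh hyaluronidase at 90 U/mL in complete medium and use 150 µL, warmed, per 450 µL final volume, giving 30 U/mL. Vector goes in straight afterwards, and both stay for two full days or longer. Stronger doses risk toxicity. These expectations have little replication behind them, so I'll keep vector-only wells for comparing neuronal labelling and viability.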